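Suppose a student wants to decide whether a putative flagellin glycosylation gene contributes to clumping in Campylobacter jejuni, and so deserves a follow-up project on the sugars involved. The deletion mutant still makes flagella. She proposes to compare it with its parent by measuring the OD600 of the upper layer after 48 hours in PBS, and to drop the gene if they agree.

Why might she drop the gene wrongly?

A partial defect can go unseen. The cjridA mutant reproducibly agglutinates less than its parent at 24 hours in Mueller-Hinton (MH) broth with 0.002% Tween-20. It seems to pass for normal in PBS, in plain MH or at 48 hours, though those failures are not rigorously documented.

What should she do instead?

Her default should be that Tween-20 broth at about 24 hours, with parent and aflagellate pseC controls. She adjusts 5 mL to OD600 1.0 in glass, removes the top 1 mL to read, and leaves the rest undisturbed in air at room temperature. She then reads the top 1 mL again and calculates 100 × (initial − final)/initial. She also pilots all three media, with separate tubes for about 2, 6, 24 and 48 hours.

Is Tween-20 certain to expose a defect?

No. Its usefulness for other mutants is unproven, even when the controls behave. She should keep a plain medium if it shows a gap, and confirm a Tween-only gap by complementation. If none appears, she should check motility on MH agar and use microscopy before judging the gene.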